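Evidence that a process has begun can survive the failure of a later step.

Cytomegalovirus treated with an entry inhibitor can stick to chilled cells as well as ever, although fewer particles are retained at body temperature. The cold assay possibly sees only loose tethering, and so gives an overly healthy picture of attachment.

Likewise, mice whose blood vessel lining cannot secrete Wnt signals keep some liver cells that stain for the enzyme activating carbon tetrachloride. Yet a single dose can leave no detectable injury, possibly because too little is activated. Both assays detect a prerequisite and miss a shortfall further on.

**Exercise**

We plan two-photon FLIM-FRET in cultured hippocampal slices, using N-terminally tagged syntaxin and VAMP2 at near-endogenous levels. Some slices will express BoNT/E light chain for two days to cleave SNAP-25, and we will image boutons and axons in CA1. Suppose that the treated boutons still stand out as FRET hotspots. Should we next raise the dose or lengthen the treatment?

**Solution**

Either choice assumes that a positive signal means the whole machine still works. But FRET, like tethering or enzyme staining, shows only that one requirement is met: two proteins are close. Fusion needs the third as well. We could therefore mistake well-silenced slices for failures and escalate treatment for nothing.

In dissociated cortical neurons, cleaving one SNARE nearly eliminates post-fusion cis complexes and the shaft signal, while the other two remain about 12–16% bound in boutons. These are probably binary complexes promoted by the active zone. In slices this is only a suspicion, so test it before changing the treatment.

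Immunostain for loss of intact SNAP-25, and measure shafts away from docked vesicles. Then calculate bouton minus adjacent shaft in untreated slices with matched acceptor levels. If cleavage has worked, treated shafts should be near background, with boutons at roughly that difference or several points above. Strengthen the treatment only if intact substrate or shaft signal remains.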